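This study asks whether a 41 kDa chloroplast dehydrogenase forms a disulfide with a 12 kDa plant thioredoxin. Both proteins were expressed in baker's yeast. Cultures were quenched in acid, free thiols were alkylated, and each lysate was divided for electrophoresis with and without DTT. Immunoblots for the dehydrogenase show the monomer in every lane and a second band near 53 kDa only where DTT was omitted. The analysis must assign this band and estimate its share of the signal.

We will treat the 53 kDa band as a candidate disulfide-linked complex. A band at this position needs a different first reading in total leaf extracts, where the abundant Rubisco large subunit runs at 50–55 kDa and can attract more nonspecific antibody signal when reductant is omitted. Our lysates come from baker's yeast, which has no Rubisco, so the standard analysis applies.

First, we will compare the paired aliquots to see whether the monomer strengthens when DTT removes the upper band. Second, we will run unreduced lysates from an empty-vector strain and from strains expressing each protein alone. A complex between the two should require both. Third, we will probe a parallel blot for the thioredoxin, which should appear at the same position, and test whether cysteine substitutions abolish the band.

Using unsaturated exposures, we will divide the upper band's signal by the sum of the upper and monomer signals in each lane. We will report this fraction as approximate, because the two forms may transfer and bind antibody differently.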